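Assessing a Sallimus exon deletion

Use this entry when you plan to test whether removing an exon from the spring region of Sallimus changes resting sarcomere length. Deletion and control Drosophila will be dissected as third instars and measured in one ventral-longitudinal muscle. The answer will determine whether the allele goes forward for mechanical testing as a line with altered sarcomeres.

1. Plot sarcomere length against fibre length in about 20 variously sized, identically dissected controls. Sarcomeres lengthen with larval size, very likely even at this one stage, but labs' results conflict, so check locally.
2. Multiply the slope by the deletion's shift in mean fibre length, to estimate what size alone might produce.
3. Unless that is clearly negligible, fit fibre length as a covariate. Report both analyses, because this unproven adjustment can hide real effects.
4. Advance the allele if size cannot explain the difference. Otherwise, record it as unresolved.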